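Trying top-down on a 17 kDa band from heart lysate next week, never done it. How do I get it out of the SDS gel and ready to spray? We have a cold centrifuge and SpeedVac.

Crush the unfixed band, elute with a little SDS, then precipitate to remove the detergent. Allow half a day.

1. Run several lanes of 30 to 50 µg reduced lysate on a 15% gel. Stain briefly with aqueous Coomassie, avoiding acid/methanol fixation.
2. Pool the bands and grind in a low-bind tube with 300 µL of 0.1% SDS in 100 mM ammonium bicarbonate. Shake hard for 20 minutes and spin-filter.
3. Per 150 µL, mix in 600 µL methanol, 150 µL chloroform and 450 µL water. Spin cold for 5 minutes at 14,000 g.
4. Discard the top layer, leaving the interface, where your protein sits, often invisibly. Add 450 µL methanol, spin, and wash once more.
5. Air-dry briefly. Skip the SpeedVac, since overdried pellets redissolve poorly.
6. Dissolve in 5 µL ice-cold 80% formic acid and immediately dilute tenfold with cold water to limit formylation.
7. Run on a C4 column with a 5 to 60% acetonitrile gradient in 0.1% formic acid. For infusion, desalt on a C4 tip and spray in 50% acetonitrile with 0.1% formic acid.

LC is preferable because the band will hold several proteins, probably including myoglobin. Rehearse this week with 2 µg of commercial myoglobin (horse gives 16,951 Da without heme). If you see +266 Da adducts, SDS remains, so repeat the precipitation.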